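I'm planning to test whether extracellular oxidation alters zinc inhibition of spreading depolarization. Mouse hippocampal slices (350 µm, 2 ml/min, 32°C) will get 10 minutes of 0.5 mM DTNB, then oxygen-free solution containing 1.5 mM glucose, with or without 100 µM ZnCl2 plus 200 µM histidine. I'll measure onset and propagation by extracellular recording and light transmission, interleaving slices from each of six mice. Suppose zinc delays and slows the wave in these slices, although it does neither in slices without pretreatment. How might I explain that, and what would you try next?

DTNB barely enters cells, so it mainly oxidizes extracellular thiols. It could slow the wave somewhat by itself, for example through the NMDA receptor redox site. However, your slices with and without zinc receive the same pretreatment and are interleaved within mice. Any direct DTNB effect is already in the baseline, so it cannot account for the additional delay and slowing with zinc.

That leaves two natural mechanisms. Oxidation could make a target more sensitive to zinc, as happens with high-affinity inhibition of GluN2A-containing NMDA receptors, whereas the reducing conditions of anoxia would favour the less sensitive state. Alternatively, reduced extracellular thiols could bind zinc, so that removing them leaves more available to inhibit channels.

I would first try to reverse the effect with a reducing agent after DTNB, washing it out before adding zinc because agents such as DTT bind the metal. Next, I would record isolated NMDA currents across buffered free zinc concentrations, before and after DTNB. Greater inhibition at the same free zinc would favour a change in the receptor, while an unchanged curve would point towards zinc availability or another target. Analyse the zinc-by-pretreatment interaction with mouse as a blocking factor.

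Your result would indicate that extracellular oxidation allows zinc to inhibit spreading depolarization under these conditions, with redox-dependent NMDA receptor inhibition the first mechanism to test.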